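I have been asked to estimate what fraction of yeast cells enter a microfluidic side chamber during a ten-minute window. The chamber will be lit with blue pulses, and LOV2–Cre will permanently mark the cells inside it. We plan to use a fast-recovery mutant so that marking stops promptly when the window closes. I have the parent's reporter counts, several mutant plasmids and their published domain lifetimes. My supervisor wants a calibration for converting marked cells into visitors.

My calculation would treat every marked cell as a visitor, so darkness is the first thing I need to test. I cannot borrow the parent's background. Mutations that retime LOV2 often break its hold on the enzyme, and hours of slight leak during preculture could outweigh ten minutes of real marking. The evidence comes from few constructs and other labs' experience varies, so I will treat leak as likely and measure it.

First, I'll take all the mutants forward, growing them beside the parent with and without light for the real experiment's duration. Leaky or unresponsive ones go no further. If none passes, I'll use the parent.

Second, I'll fix the temperature at that of the device and find the conversion ceiling, which plasmid loss may lower. I'll list dark fractions separately from induction, (light − dark)/(ceiling − dark).

Third, I need to know whether marking really stops sooner. I'll use 10- and 60-second periods with 10–50% light. A deficit that disappears as gaps shorten suggests faster reversion, whereas a persistent deficit suggests a poorer enzyme.

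Fourth, I'll fit koff and R0 for each clean construct. The active fraction follows dp/dt = kon(1 − p) − koff·p, with kon proportional to intensity and near one per second in bright light. Assuming saturated sites, R equals R0 times the binomial chance of at least x active subunits among four, and induction is 1 − exp(−∫R dt). There is no leak term, which is another reason to screen first.

Fifth, I'll vary x, check that the parent shuts off in tens of seconds, and rely on mutant-to-parent ratios, as absolute rates move with x. An order of magnitude in the free domain could shrink to a factor of two here.

Only then will I estimate visitors as (observed − dark)/(marked fraction among known visitors − dark), using controls with comparable time in the chamber.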